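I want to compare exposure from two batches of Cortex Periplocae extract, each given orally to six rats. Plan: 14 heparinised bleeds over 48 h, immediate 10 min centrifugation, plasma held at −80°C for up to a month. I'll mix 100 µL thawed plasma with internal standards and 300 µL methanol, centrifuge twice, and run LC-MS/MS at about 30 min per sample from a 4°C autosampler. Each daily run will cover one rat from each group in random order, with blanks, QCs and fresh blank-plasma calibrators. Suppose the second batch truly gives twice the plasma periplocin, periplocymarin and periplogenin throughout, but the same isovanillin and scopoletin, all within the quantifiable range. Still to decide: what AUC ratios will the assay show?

I'm comparing ratios, so I need to ask whether anything would remove a different fraction of analyte from the two groups. Degradation is the obvious candidate, because fresh calibrators won't correct for losses during a month's storage. At these low concentrations, though, loss should be roughly first order. If both groups lost 20%, both AUCs would read low and their ratio would be unchanged. Turning a true 2 into 1.5 would require an extra 25% loss in the second group alone, which is hard to imagine with prompt centrifugation, −80°C storage and matched handling.

The queue is long, with 28 samples taking 14 hours and the whole run perhaps 20. But the extracts are cold and largely free of active enzymes, and each run contains both groups in random order. Drift should therefore add a little scatter without favouring either batch.

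I also wonder about periplocin losing sugars to become periplocymarin and then periplogenin, which could inflate the products. The main route for that is in the gut, and I'd expect little in frozen plasma. Even if some occurred, all three compounds are doubled in the second group, so any fixed fractional conversion would preserve the doubling.

I expect second-to-first batch AUC ratios of about 2 for periplocin, periplocymarin and periplogenin, and about 1 for isovanillin and scopoletin, allowing for variation between rats. Stability QCs would support the absolute concentrations, but the comparison should work as planned.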